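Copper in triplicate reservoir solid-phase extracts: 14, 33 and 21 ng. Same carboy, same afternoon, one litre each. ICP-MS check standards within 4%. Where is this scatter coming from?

My best bet is sporadic copper contamination during extraction. Your scatter is about 42% RSD, far beyond the check standards, but the whole spread is only 19 ng, which dust, a frit or a brass fitting can easily supply. If the reservoir holds around 1 µg/L, you are also recovering only 1 to 3%, so the blank could be much of your signal.

Run three full procedural blanks, each a litre of ultrapure water, through the same manifold positions and evaporation step. Blanks that vary by 10 ng or so would largely explain it. Wash cartridges with methanol, 0.1 M trace metal grade HCl and ultrapure water, then condition as usual. Replace metal needles with PTFE, collect in acid-washed vials and evaporate under cover. Aim for blanks below about 2 ng.

If the blanks are clean, suspect uneven retention or elution. Cartridges sharing a manifold run at different speeds, and some may dry before loading. Keep the beds wet, load at 5 to 10 mL/min, and match the pH, drying time and elution volume. Compare absorbance at 254 nm in equally diluted extracts, before adding nitric acid. If it tracks copper, the extraction is varying. A second elution will show whether material stayed behind.

The third candidate is the final solution, since residual methanol changes the ICP-MS response and dried residues can redissolve unevenly, neither of which affects clean standards. Check the internal standard counts in your existing run first, as that costs nothing, then spike and remeasure any leftovers. If recoveries differ, evaporate fully, digest in a little nitric acid and make up by weight in 2% acid. If the water was unfiltered, settling particles could also contribute, so filter one batch and mix it before splitting.

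Repeat the triplicate alongside the blanks. If you cannot lower the blank, load more water, provided the sorbent has capacity. For now, report 23 ± 10 ng (SD) and keep all three values.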